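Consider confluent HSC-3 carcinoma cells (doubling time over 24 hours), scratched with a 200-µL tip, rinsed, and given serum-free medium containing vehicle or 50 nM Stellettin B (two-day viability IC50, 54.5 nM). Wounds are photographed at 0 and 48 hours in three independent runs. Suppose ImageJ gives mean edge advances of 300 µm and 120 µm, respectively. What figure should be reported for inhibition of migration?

The arithmetic gives us (300 − 120)/300, or 60%, so let's ask what that measures. Scratch assays were built around healthy monolayers, and edge advance reflects motility only if the sheet stays alive and crowded, with little difference in growth between treatments.

Could division matter? With a doubling time over 24 hours and no serum, proliferation should be modest, and is unlikely to explain the whole 180 µm gap.

Survival is harder to defend. We are applying 50 nM for 48 hours, against an IC50 of 54.5 nM for the same duration, so we expect roughly half the control viability signal. Confluence might protect the cells, but serum withdrawal may increase both free drug and stress. That effect is about as large as the one we want to attribute to migration, and a dying, thinning sheet advances poorly even if the drug has no specific action on motility.

We can report 60% less edge advance at a near-IC50 concentration, but these data give no defensible figure for inhibition of migration itself. To get one, we should use lower doses over roughly 8 to 12 hours, confirm about 90% or better viability and cell number in matched confluent, serum-free wells, and ideally track living cells.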